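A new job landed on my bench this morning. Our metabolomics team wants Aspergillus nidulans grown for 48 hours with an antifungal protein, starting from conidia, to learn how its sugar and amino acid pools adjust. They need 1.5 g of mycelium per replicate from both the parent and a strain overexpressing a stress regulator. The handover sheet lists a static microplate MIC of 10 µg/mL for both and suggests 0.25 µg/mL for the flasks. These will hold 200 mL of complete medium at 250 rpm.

The dose is what could sink this. The suggested MIC/40 sounds gentle, but in strongly shaken cultures an antifungal protein can prevent all growth at around MIC/60, and take away some 95% of the biomass near MIC/130. I cannot rely on complete medium or extra conidia to prevent that. The evidence is limited to one protein in one fungus, with no established cause, so I have to measure our own response.

First, I will confirm the timing. If the team wanted an immediate response, I could give two-day-old mycelium MIC/4 for one to three hours. They want growth under exposure, which can produce quite different responses, so the protein goes in at inoculation.

Second, I will build a pilot with the real flasks, volume, speed, medium, inoculum and 48-hour harvest. Both strains go in, because an overexpressing strain can look nearly normal on agar and still yield poorly in liquid.

Third, I will run twofold steps from MIC/16 to roughly MIC/1,000. That means about 0.63, 0.31, 0.16, 0.078, 0.039, 0.020 and 0.010 µg/mL, plus an untreated flask for each strain. If all treated flasks stay empty, I go lower. If none is inhibited, I go higher.

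Fourth, I will weigh the harvests and repeat the promising doses, looking for consistent inhibition with enough material left. I must pipette carefully, since one doubling can turn a small harvest into nothing.

Fifth, I will divide 1.5 g by each strain's measured treated yield and round up. A yield of 0.2 g would mean eight flasks per replicate. A yield of zero means changing the dose, as no number of flasks will fix it.

Finally, I will compare the main run's treated-to-control biomass ratio with the pilot's. If inhibition is severe, I will tell the team that some differences may reflect delayed development.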